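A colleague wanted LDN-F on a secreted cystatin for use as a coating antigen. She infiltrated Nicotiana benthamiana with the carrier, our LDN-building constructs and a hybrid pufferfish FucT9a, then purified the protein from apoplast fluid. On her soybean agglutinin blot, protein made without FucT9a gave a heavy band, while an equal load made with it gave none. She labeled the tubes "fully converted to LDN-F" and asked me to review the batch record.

The label is unsupported, because the lectin fails to bind whether GalNAc is masked or missing. In this plant, hybrid FucT9a can yield limited LDN-F alongside substantial fucosylated terminal GlcNAc. Schistosome FucTD and FucTE also suppress binding but give mostly LDN-F, so composition needs measuring. She should release the glycans with PNGase A and record mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Both products survive, with fucosylated GlcNAc 203 Da lighter. The record should list each separately as an approximate share of total glycan intensity after digestion.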